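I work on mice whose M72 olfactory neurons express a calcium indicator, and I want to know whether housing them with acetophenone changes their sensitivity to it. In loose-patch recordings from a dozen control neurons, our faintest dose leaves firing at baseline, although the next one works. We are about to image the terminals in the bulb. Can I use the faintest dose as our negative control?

The usual first choice is a dose that failed under the electrode, but yours could light up the glomerulus. Combining N axons improves signal-to-noise by up to √N, which can outweigh optical noise and beat your twelve-cell average.

Make solvent your negative control. Outline all the labeled terminals together, average repeated presentations per mouse, and test downward through that dose, since the gain in mice is uncertain.

For the housing question, obtain firing curves across concentrations in both groups too. Exposure could alter calcium at the terminals without altering receptor sensitivity.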